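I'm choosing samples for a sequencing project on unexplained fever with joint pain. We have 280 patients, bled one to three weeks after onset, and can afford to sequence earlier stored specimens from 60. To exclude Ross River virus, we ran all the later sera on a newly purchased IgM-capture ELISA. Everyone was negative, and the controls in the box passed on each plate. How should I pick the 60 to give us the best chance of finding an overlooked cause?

The natural starting point is to stratify all 280 by season, location and severity. But that assumes Ross River cases have really been excluded. Certain kits supply biotinylated IgM as their positive and cutoff controls, and it gives a signal even with defective antigen or detection antibody. You could spend your budget on ordinary infections that the kit missed. How many kits do this is unclear. You can check yours by omitting those two reagents and seeing whether the controls still develop.

Whatever you find, obtain 8 to 10 reference sera, including negatives and both weak and strong Ross River IgM positives, and test your lot. If it performs, rerun the cohort with a weak positive and a negative on each plate. Call a patient negative only when that plate's weak positive clears the cutoff. If the lot fails, contact the maker and switch to another validated assay.

Then set reactive patients aside for confirmation, since related alphaviruses can cross-react, and draw your stratified 60 from the verified negatives.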